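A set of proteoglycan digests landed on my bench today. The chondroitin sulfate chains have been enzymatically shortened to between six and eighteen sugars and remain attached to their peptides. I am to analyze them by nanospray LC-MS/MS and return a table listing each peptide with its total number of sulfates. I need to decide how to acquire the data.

These stubs are still on peptides, so they protonate well enough, and gentle spraying appears to preserve most of their sulfates. The heavy loss comes later, in HCD. That lets me skip negative mode, which sequences poorly, and acquire only positive ions. Fragments will identify the peptide. For the count, I'll subtract the peptide and unsulfated glycan from the neutral precursor mass and divide by 79.9568. Support for this is narrow, so I'll check whether lighter forms exactly coelute with heavier ones. If many do, I'll soften the source and call my counts minimums.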